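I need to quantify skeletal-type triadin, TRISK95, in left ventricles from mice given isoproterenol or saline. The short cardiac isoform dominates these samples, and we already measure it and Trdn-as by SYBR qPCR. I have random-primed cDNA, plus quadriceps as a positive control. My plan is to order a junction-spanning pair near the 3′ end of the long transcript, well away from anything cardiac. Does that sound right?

Move the pair upstream. In mouse heart, the Trdn-as promoter also produces a sense non-coding RNA, with an unannotated first exon spliced onto those distal exons. Your primers would report it as TRISK95, exaggerating baseline expression and shrinking any induction, however clean quadriceps looks.

Place the forward primer before that promoter, in the last shared sequence around exon 8. Amplify across the splice into the first skeletal-specific exons, around 9–10, excluding the cardiac-specific end. Check these landmarks, since numbering varies. This pair can also detect TRISK51, so confirm TRISK95 by western blot.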